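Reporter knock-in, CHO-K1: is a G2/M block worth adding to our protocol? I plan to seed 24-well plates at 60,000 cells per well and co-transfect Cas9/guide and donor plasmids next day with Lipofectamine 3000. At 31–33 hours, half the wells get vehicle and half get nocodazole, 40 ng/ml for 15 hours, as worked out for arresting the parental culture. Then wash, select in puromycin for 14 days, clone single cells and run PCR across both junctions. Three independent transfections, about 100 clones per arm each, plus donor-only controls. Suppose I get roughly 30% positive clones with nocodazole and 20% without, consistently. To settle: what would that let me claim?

Your nocodazole dose was worked out on parental cells, and it relies on most cells reaching mitosis within 15 hours. Lipofection and Cas9 cutting can slow cycling, so the cells you care about might arrest less well. To abolish the block, though, most would have to remain stalled from about 32 to 47 hours after transfection. That is unlikely in CHO-K1, which cycles quickly, has a weak p53-dependent G1 checkpoint and will have had over a day to recover.

The parental test probably also relied on room to grow. You add drug about 56 hours after seeding, when I would roughly estimate 250,000–500,000 cells per well, which is near confluence. CHO-K1 is only loosely contact-inhibited, so I would expect crowding to weaken the arrest without eliminating it. Both arms start equally crowded, so this would more likely shrink a benefit than create one.

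Finally, mitotic cells detach easily, and washing or drug toxicity could cost you some of them. That matters because your readout is a proportion of survivors. If nocodazole cost more than a third of your independent resistant colonies, a rise from 20% to 30% would give no more knock-ins per well. Such a loss is plausible, but it only hurts if colonies are scarce. Spin down the washes and return those cells.

With negative donor-only controls, you could claim that this nocodazole treatment raises the fraction of puromycin-resistant clones positive at both junctions about 1.5-fold at this locus. That is worth adopting if screening is your bottleneck, since you would screen about three clones per hit instead of five. G2/M enrichment is a reasonable explanation, although showing it would take a DNA-content profile of transfected cells at washout, and the comparison does not itself measure repair frequency. Check the ploidy of the clones you keep, as you would after any mitotic block.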